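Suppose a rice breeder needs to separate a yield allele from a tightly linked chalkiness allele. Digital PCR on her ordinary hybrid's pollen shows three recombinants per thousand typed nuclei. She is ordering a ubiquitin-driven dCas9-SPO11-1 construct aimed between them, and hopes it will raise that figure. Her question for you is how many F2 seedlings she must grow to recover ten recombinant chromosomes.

Most people would multiply her rate by a hoped-for boost. But a cDNA fusion will probably give no boost, so she must keep the SPO11-1 introns and first show that her construct makes a spo11-1 null fertile.

Also, half her apparent recombinants could be false. Have her type the engineered hybrid, the ordinary hybrid and mixed parental pollen together. Subtract the mixture's rate from the engineered hybrid's to get r. Each seedling represents two meioses, so 10/(2r) seedlings yield ten recombinants on average. Results vary between laboratories, so she should check a first F2 batch before committing the field.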